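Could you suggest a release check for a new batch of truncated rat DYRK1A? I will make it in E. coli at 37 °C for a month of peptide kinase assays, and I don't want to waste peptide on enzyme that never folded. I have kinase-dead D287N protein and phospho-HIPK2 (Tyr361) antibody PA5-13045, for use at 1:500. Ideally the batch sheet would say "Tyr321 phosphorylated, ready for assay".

Most people would start by blotting the batch beside D287N, and for your folding question that works. It won't justify "Tyr321", though. Under your conditions the antibody also detects Y321F, which cannot be phosphorylated at that position. D287N gives no warning, because it loses every autophosphorylation together.

Why should Y321F react? Probably the antibody binds other autophosphorylated tyrosines, although that explanation is unconfirmed. Your release decision doesn't depend on it, since evidence of folding needs no particular residue.

1. Load equal amounts of the batch and D287N.
2. If only the batch gives a band, enter "tyrosine autophosphorylation" on the sheet.
3. Should you need to name the residue, first run Y321F from the same expression system beside both. Signal above D287N means treating the antibody as not site-specific. A blank supports specificity only if Y321F still autophosphorylates elsewhere.

Phosphotyrosine records that the enzyme once folded, while your peptide assay measures its activity today. With a positive batch lane and a blank D287N lane, move on to the first peptide reaction.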